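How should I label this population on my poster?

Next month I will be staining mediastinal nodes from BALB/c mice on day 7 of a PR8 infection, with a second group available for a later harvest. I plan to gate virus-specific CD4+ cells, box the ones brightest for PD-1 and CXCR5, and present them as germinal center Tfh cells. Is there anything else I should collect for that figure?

Confirm that germinal centers exist before using that label, and measure Bcl6 intensity on days 7 and 14 with matched settings. Your box fills before germinal centers develop, with cells whose Bcl6 is intermediate and much lower than at the peak. Experience differs from lab to lab, hence the comparison in your own animals. Count germinal center B cells and image GL7+ IgD-negative zones. If day 7 Bcl6 already matches day 14, let those readouts decide the label. If it is intermediate and the zones are absent, write "pre-germinal-center PD-1^hi CXCR5^hi cells."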